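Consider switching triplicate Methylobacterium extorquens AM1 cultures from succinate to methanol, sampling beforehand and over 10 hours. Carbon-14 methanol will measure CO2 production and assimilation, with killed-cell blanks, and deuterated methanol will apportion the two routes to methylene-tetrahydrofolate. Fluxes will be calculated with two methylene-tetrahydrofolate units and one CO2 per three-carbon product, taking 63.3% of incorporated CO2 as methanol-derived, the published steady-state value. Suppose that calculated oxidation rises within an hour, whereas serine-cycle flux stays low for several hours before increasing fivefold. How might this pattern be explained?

The first question is whether the labels or the calculation could manufacture the lag. Carbon-14 methanol reports only labelled carbon, and early after the switch, residual succinate and stored reserves supply unlabelled CO2. The methanol-derived share of fixed CO2 may then be well below 63.3%. However, each product contains two labelled methylene units plus between zero and one labelled CO2, so the true divisor lies between 2 and 3, against the assumed 2.633. Early flux could be underestimated by at most about a quarter, and even the most extreme drift would leave a fivefold rise at more than threefold.

Deuterated methanol does more than mark carbon. It slows C–H cleavage and passes deuterium to NADPH, while reversible dehydrogenase activity can exchange the methylene label. These effects can seriously distort the apportionment between the two routes, but total assimilation comes from carbon-14, so they cannot create its delay.

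Handling could also contribute, since harvesting and washing briefly stress cells and remove metabolites. The prompt rise in oxidation argues against general injury lasting hours. Killed-cell blanks account for methanol carryover and nonspecific retention, while any formate excreted by living cells escapes the CO2 measurement and would make early oxidation an underestimate, strengthening the contrast.

The pattern is therefore best read as a real delay between oxidation and assimilation. Succinate-grown cells already contain methanol dehydrogenase and the machinery for oxidizing formaldehyde and formate, so they can quickly obtain energy and dispose of formaldehyde. Assimilation requires induction of the serine cycle and tetrahydrofolate enzymes, sufficient glyoxylate regeneration through the ethylmalonyl-CoA pathway, and renewed demand from growth. Until these are in place, most methanol carbon leaves as CO2 or formate. The later rise marks that capacity coming into use, although the fluxes alone do not identify which step was limiting.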